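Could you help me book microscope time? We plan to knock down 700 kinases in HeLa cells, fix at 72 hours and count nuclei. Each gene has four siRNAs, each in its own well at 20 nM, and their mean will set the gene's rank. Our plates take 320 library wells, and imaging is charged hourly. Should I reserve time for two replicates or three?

Before counting replicates, look at what each one contains: four paid measurements that end up as one number. When reagents share an intended effect but have different side effects, mixing them can do much the same job as averaging their readings, probably because each side effect is diluted while the shared action persists. Repetition, meanwhile, leaves each reagent's bias intact.

Your siRNAs share a transcript and differ in their off-targets. Three replicates would take 27 plates, possibly for no better ranking than six plates could give.

A pool of four can score a gene as reproducibly as the mean of the four singles. Mix them at 5 nM each and book two independent runs of three plates. Normalize within plates, average the two scores, and skip a third run if they agree well.

Labs differ on how well pooling works, so first run a subset both ways with equal replication. Correlate each format with averaged siRNAs from another vendor, and keep pools unless singles clearly win. Reserve any remaining hours for new sequences against your leading kinases.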